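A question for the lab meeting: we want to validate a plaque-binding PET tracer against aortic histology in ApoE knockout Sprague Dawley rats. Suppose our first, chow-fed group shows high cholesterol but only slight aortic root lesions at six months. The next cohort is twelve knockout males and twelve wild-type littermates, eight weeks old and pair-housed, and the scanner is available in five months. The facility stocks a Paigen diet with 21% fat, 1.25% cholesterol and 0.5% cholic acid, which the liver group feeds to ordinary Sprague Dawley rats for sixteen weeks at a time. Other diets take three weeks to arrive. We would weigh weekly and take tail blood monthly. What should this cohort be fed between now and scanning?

Chow produced only slight root lesions at six months, and these rats will be about seven months old at scanning. Staying on chow would probably leave the tracer too little plaque to bind, so they need a dietary push. The stocked Paigen diet could start today, and the liver group's sixteen-week schedule makes it look safe.

That schedule, however, belongs to rats with working ApoE. Ordinary rats resist cholesterol loading by clearing remnant particles and converting cholesterol to bile acids. Cholic acid helps overcome that resistance by increasing absorption and suppressing the conversion. Our knockouts already clear remnants poorly, so the same food would restrict their main remaining defence. I would expect extreme lipid levels, with a real risk of liver injury and deaths before a scan nearly twenty-two weeks away, although results on how well knockout rats survive such diets differ between laboratories. The losses would fall on the very animals meant to supply plaque.

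Weekly weights and monthly blood would not make that safe. An enlarging liver can conceal wasting, and an animal could deteriorate between samples. Diluting the diet or giving a shorter course would mean guessing a tolerable cholate dose with our only cohort.

Waiting three weeks for another diet costs relatively little, since it leaves about eighteen weeks of feeding. Pair housing obscures individual intake, but each scan will be compared with that animal's own histology, so this hardly matters. The wild types may develop fatty livers, yet should remain largely free of plaque, and feeding them identically keeps diet out of the genotype comparison. Lesions may still be modest without cholate, which I accept more readily than losing the knockouts.

I will order a cholate-free Western diet with about 21% fat and 0.2% cholesterol today, keep all twenty-four rats on chow until it arrives, and then feed it through to scanning. I will add liver enzymes and bilirubin to the monthly blood work, and agree weight and condition limits with the vet beforehand. I am fairly confident this will bring the cohort to the scanner in usable health, but only moderately confident that the plaques will be large enough for PET to resolve.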